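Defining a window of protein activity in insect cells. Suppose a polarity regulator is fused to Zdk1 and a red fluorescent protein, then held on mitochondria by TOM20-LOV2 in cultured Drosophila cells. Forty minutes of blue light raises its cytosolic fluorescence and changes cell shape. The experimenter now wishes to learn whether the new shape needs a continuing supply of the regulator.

Darkness resets LOV2 promptly, but it may not close the window, because this anchor is prone to aggregation that hinders rebinding. The evidence comes from a single cargo in human cells, so test your own full exposure. For individual cells, calculate (lit − final)/(lit − baseline) from bleach-corrected cytosolic fluorescence. Values near one, with renewed mitochondrial labelling, indicate recapture. If recapture is poor, separate TOM20 from LOV2 with moxBFP between coiled-coil linkers, and still budget for losing about half the cells. Interpret shape only in those that recapture, and state how many did not.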